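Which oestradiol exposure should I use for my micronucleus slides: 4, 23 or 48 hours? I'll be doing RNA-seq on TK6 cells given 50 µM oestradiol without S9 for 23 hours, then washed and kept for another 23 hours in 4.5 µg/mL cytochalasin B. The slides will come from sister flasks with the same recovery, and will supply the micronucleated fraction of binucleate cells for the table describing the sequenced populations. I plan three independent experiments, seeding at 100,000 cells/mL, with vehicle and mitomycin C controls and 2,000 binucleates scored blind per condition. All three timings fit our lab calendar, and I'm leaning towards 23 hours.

The slides have one job, which is to describe the populations being sequenced. Those cells receive 23 hours of oestradiol and 23 hours of recovery in cytochalasin B. A 4-hour or 48-hour exposure could give a perfectly scored result with well-behaved controls, yet put a number in the table that belongs to a differently treated population.

Could the matched timing mislead too? Oestradiol at 50 µM can disturb the spindle and slow division, so heavily affected cells may never become binucleate. That would matter if the figure were presented as damage across all cells. It is specified as the micronucleated fraction of binucleates, however, and 23 hours of recovery exceeds a normal TK6 cycle, leaving room for delayed cells to divide. Changing the exposure would not make that fraction more representative of the RNA samples.

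Does cytochalasin B create a mismatch? It will affect transcription, but the sequenced cells and the sister flasks both receive it, as do their vehicle controls. Likewise, omitting S9 limits conclusions about metabolites without making the slides differ from the sequenced cultures.

Overgrowth seems unlikely to intervene. From 100,000 cells/mL, TK6 cultures should reach roughly 300,000 to 400,000 by washout, after which cytochalasin B restricts further increases in cell number. Scoring 2,000 binucleates blind, with three independent experiments, is reasonable for a descriptive estimate, and mitomycin C will show whether the preparation and scoring can detect induced micronuclei.

Would another timing give a larger response? Possibly, and that would be worth knowing if the aim were to classify oestradiol's genotoxicity or map its time course. For this table, even a small response at the matched exposure is the relevant result, and spare room in the calendar does not make the other timings informative.

Use 23 hours, with the same recovery in sister flasks, exactly as you planned.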